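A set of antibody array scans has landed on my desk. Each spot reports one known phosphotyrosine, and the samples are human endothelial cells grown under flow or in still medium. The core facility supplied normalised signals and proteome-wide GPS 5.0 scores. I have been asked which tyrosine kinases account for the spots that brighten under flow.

Most people would begin by keeping only the strictest predictions. With these tyrosine models, that blurs even distantly related kinases, perhaps because they all favour well-studied sites. Using antibodies changes nothing, since the overlap comes from the predictor.

I'll compare the 15%, 9% and 4% false-positive settings over all known phosphotyrosines, computing intersection over union for every pair of substrate sets. I want the setting where the fewest kinases reach about 0.5 while enough spots keep an assignment. I expect 15%, and I'll interpret any remaining close pairs jointly.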